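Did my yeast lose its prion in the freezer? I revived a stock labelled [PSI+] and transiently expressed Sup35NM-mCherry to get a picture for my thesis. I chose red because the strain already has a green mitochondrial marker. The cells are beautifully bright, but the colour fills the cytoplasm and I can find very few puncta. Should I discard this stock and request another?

Keep the stock, because its status is still unknown. What you describe is how [PSI+] cells usually appear with Sup35NM-mCherry. The likely, though unproven, reason is that the fusion gets cut, leaving fluorescent pieces that cannot join the aggregates. Cells can therefore be bright with little intact reporter.

Since your green channel is occupied, switch to Sup35NM-TagRFP-T. It also gets degraded, but its fragments appear to be dark, so puncta remain visible.

Put the new construct into your revived strain, a verified [PSI+] strain and a [psi-][pin-] strain. Induce them together with 50 µM copper sulfate, just long enough for the verified positive to develop clear puncta. Compare the proportions of cells with puncta, keeping rings and rods apart because those suggest fresh aggregation in [psi-][PIN+] cells. A diffuse result in your stock means something only if that positive control worked.

Before throwing anything away, also check for SDS-resistant Sup35 on a semi-denaturing agarose gel.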